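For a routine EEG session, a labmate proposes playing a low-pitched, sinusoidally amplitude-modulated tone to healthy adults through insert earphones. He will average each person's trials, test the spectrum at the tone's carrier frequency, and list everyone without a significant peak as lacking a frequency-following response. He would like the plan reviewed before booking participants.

Healthy listeners occasionally pass only at the upper sideband, so his list could include responders. Evidence is sparse and comes from a 220-Hz tone, so he should check his own stimulus.

He should also specify targets at the carrier plus and minus the modulation rate, omitting mains harmonics. The combined rule must meet his intended false-positive rate on separate, matched silent epochs, or be tightened. Peaks that persist with the tube clamped cannot count. He should then accept either carrier or sideband, identify which passed, and report the rest as "not detected."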